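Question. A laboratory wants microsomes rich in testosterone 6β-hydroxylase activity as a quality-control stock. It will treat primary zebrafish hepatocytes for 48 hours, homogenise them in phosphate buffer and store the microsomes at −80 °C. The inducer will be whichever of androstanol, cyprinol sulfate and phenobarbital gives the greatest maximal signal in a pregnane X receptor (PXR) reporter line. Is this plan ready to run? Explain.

Model answer. The plan selects a treatment in a surrogate and collects the product from another cell type. Such a selection is dependable only if the change of cells affects all candidates alike. If the producing cells dispose of certain chemical classes more quickly, those classes will have been overrated.

Androstanol is a steroid and cyprinol sulfate a bile salt. Both are effective in the reporter but underperform in hepatocytes, possibly through metabolism, although this is unproven. The rule would pass over phenobarbital and yield an unnecessarily weak stock.

The selection step therefore needs changing. PXR reporters roughly locate the inducing concentrations for these cells, but can misrank the maximal activities. Millimolar phenobarbital gives around twice the activity of androstanol despite its lower reporter signal, and despite the absence of the constitutive androstane receptor in fish. Cyprinol sulfate barely lifts activity above baseline.

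The laboratory should use the reporter curves to design a 48-hour hepatocyte pilot, spanning 20 μM for androstanol and reaching about 3 mM for phenobarbital. It should then scale up the treatment with the highest activity per milligram of protein and acceptable viability.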